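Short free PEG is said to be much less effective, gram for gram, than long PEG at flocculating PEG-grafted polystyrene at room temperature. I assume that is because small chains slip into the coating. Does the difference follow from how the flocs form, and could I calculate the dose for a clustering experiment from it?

Polymer excluded from between neighbouring particles lets osmotic pressure push them together. This depletion makes 100 kDa PEG effective at a few mg/mL, and probably drives short-chain flocculation too. Yet 2–8 kDa PEG appears to need perhaps 40–50 times more mass. Penetration of the coating is only one possible explanation, so the dose has to be measured. Span that gap with 15, 40, 80 and 150 mg/mL, beside a blank and long-chain controls, scoring by microscopy and sediment. Refine around the lowest dose that clusters, or try up to 300 mg/mL if only long chains succeed.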